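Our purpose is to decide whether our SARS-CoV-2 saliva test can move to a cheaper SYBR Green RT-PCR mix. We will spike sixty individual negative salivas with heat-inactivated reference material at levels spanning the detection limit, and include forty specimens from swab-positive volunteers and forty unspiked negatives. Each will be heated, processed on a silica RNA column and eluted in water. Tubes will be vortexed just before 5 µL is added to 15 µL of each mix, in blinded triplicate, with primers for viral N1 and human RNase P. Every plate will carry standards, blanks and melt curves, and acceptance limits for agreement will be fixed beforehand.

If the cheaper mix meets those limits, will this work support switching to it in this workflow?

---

Saliva carries mucins, nucleases and other inhibitors that a cheaper mix might tolerate poorly. Here, though, it passes through a silica column, which washes most of them away, and elution in water adds no salt or chelator. Traces of ethanol or guanidine could follow the RNA, and the eluate makes up a quarter of each reaction. But both mixes receive that same proportion across 140 specimens, so any difference in tolerance that matters in routine use should appear as disagreement.

Some RNA will be lost during heating or left on the column. That happens before the eluate is divided, so it affects both mixes equally, and vortexing evens out the tube before sampling. Near the detection limit, chance still matters: an aliquot averaging three copies contains none about 5% of the time. Such dropouts favour neither mix, and sixty spiked salivas in triplicate give 180 reactions per mix to help separate them from a consistent loss of sensitivity. The forty positive volunteers cover the possibility that naturally shed material behaves differently from the reference.

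Human nucleic acid also comes through the column, and SYBR Green reports any double-stranded product, including primer dimers and misprimed human sequences. Water blanks alone would miss the latter, but forty unspiked salivas supply the real background. Melt curves compared with standards should distinguish these products from N1, and if they compete enough to hide weak positives, the low spikes will show it. Genomic DNA can contribute to the RNase P signal, so that signal could survive poor reverse transcription. Detection of the spiked viral RNA tests that step directly, however.

Yes, meeting the limits would support switching in this workflow, and we can be reasonably confident of that. The comparison is blinded, uses the real specimen type and extraction, and challenges the mix where it is most likely to fail, against criteria fixed beforehand. The work can proceed as designed.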